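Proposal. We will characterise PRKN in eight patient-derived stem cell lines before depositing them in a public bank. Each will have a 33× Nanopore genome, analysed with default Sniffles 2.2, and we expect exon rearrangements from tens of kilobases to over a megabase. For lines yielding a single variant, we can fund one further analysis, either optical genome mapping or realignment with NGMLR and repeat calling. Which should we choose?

Review. One option makes a new measurement, whereas the other sends the same data back through the same acceptance rule. When a rule is blind to some class of true cases, asking it again gives false reassurance. In flies, repeating PCR around a transposon's old site won't reveal a line that has lost its protein, possibly through a small change elsewhere. Antibody staining will.

The rule here is the depth filter above 50 kb. Defaults can correctly call one deletion and miss a larger one on the opposite allele. Large gains, as it happens, can remain uncalled even after tuning and realignment. Two agreeing call lists could therefore put a biallelic line into the bank labelled as a carrier.

Choose optical mapping, aiming for over 100× coverage and a molecule N50 above 230 kb, since it can detect these events and phase deletion pairs. First, though, use the reads already paid for. Mark single-call lines undetermined, plot binned depth across PRKN and a few megabases on both sides, and rerun with `--long-del-coverage 1.5` to seek rejected deletions. Confirm these by depth and junction reads, and accept a gain only where its boundaries match the depth changes.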